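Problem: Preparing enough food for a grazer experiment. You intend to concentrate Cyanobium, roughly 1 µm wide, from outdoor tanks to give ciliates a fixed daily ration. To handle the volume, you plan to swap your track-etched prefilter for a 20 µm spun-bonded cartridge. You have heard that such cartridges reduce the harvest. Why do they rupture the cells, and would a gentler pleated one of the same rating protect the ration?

Rupture is the weaker suspect; lodging of cells deep among the fibres is more plausible. The loss itself is real: cultured Synechococcus drops by a third to a half with either 20 µm design, so pleats alone are no cure. A 35 µm pleated polypropylene cartridge returns about 90%, much like a 5 µm membrane. Try that grade, though your Cyanobium might respond otherwise. Process a full batch of tank water at normal flow two or three times with each prefilter, counting input and final concentrate by cytometry. Prepare rations with the cartridge only if its recovery is close to your membrane's.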